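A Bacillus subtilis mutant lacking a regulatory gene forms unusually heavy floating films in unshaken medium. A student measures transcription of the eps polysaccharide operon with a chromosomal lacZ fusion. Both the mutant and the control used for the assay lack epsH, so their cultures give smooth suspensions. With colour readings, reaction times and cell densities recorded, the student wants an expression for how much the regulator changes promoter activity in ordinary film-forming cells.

Start with how a reading arises. Colour accumulates in proportion to enzyme and time, while debris adds scatter. Correcting for scatter and dividing by the amount of culture gives

A = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

Let r be the effect of losing the regulator on log A, m the effect of losing epsH, and i any extra effect of losing both. With baseline b, the expected log activities are:

- Wild type: b
- Regulator mutant: b + r
- epsH mutant: b + m
- Double mutant: b + m + r + i

The student's comparison subtracts the third line from the fourth, leaving r + i. The shared deletion removes m, but i survives. If r is zero and i is ln 2, the assay shows twofold repression that intact cells lack. More replicates only estimate r + i more precisely.

The procedure follows from these terms.

1. To obtain r, build wild type and regulator mutant with complete matrix genes and the same single-copy fusion.
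2. To obtain i, grow the epsH pair alongside them. Every further convenience deletion adds another interaction to check.
3. Because each term can depend on the environment, use the medium, temperature and unshaken conditions that produce the films.
4. Because OD600 is in the denominator, missed biomass inflates A. Disperse film and liquid together, read the suspension actually assayed, and compare with total protein if lumps persist.
5. Fit a two-way ANOVA to natural-log activity. Report exp(r), the intact pair's ratio, with its confidence interval and the difference in Miller units. Model a ratio near one as no substantial effect.
6. Accept the epsH background only if the interval for exp(i) lies closely around one. Otherwise, check strains and normalisation and use exp(r).

The algebra cannot predict i. Empirical support comes from a single case in another species, with no known mechanism, so here i could be positive, negative or zero.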